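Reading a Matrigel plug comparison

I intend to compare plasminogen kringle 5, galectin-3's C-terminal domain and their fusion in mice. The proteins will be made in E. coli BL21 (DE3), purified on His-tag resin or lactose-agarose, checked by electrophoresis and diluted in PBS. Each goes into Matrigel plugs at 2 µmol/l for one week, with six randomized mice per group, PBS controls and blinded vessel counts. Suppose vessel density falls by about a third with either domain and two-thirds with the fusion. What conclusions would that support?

I'm counting host vessels that have grown into a gel, so the readout responds to endothelial invasion and to the inflammatory cells that help drive it. Anything injected with the proteins could influence either.

My first thought is endotoxin. Neither purification reliably removes it, electrophoresis won't reveal it, and PBS doesn't control for it. A half-millilitre plug would hold roughly 10 to 30 µg of protein, which could carry a biologically active amount. But what would I see if the proteins were inert? Local endotoxin generally recruits macrophages and promotes vessel growth, so I'd expect unchanged or increased counts. Producing these reductions would probably take contamination heavy enough to cause toxicity or a strongly inhibitory inflammatory response. Masking some inhibition is more plausible, and unequal contamination could distort the ranking, so I'd measure endotoxin before trusting the exact ratios. Residual imidazole or lactose worries me less after substantial dilution, and lactose would tend to block the galectin domain.

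Next I wonder whether the fusion is doing anything special. At 2 µmol/l it supplies 2 µmol/l of each domain, whereas each comparison group receives only one. If each independently leaves two-thirds of the vessels, together they leave four-ninths, a reduction of about 56%. Simple addition gives 67%. The supposed result fits either, and six mice per group are unlikely to resolve that difference.

I'd conclude that all three preparations inhibit vascularization in this assay, most likely through the proteins themselves, and that the fusion inhibits more than either domain alone at the same molar concentration. That fits both domains remaining active when joined. It doesn't establish synergy, a benefit from the linkage or a particular mechanism. To test whether joining them helps, I'd add a group receiving both free domains at 2 µmol/l each, with similarly low endotoxin across preparations.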